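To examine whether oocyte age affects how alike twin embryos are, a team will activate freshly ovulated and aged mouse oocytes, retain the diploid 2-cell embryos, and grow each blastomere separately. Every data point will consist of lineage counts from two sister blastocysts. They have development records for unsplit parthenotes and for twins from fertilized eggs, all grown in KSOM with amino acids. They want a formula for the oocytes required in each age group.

A data point exists only if an oocyte passes four stages. It becomes a diploid 2-cell embryo with probability a. Both cells then survive splitting with probability s, both become blastocysts with probability q, and both are recovered through imaging with probability r. Thus M oocytes give M × a × s × q × r pairs on average, and obtaining N pairs requires

M = N/(a × s × q × r).

The dangerous term is q. Estimating it from existing records assumes that tolerating parthenogenesis and splitting individually means tolerating them together. In KSOM(aa), that assumption can fail badly, with q collapsing while s stays high. A fivefold overestimate of q leaves one fifth of the intended pairs.

It follows that q must come from split parthenotes in the intended medium. Begin with SAGE 1-Step and at least one other commercial single-step human IVF medium, such as GM501. Within each age group, share activation batches between media, assigning about 25 pairs to each. Separate cells within five hours of first cleavage and grow them singly in round-bottomed 96-well plates, using 75 µL for 72 hours at 37°C in 6% CO₂ in air, without oil or refeeding.

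Run unsplit parthenotes and preferably fertilized twins alongside. If these alone thrive, switch medium before questioning the handling. Record how many pairs give two, one or zero blastocysts, and enter a lower confidence bound for q into the formula. Evidence comes from a single laboratory and strain, so local measurement matters.

Finally, calculate higher-to-lower sister ratios for epiblast (NANOG), primitive endoderm (SOX17) and trophectoderm (CDX2). Chance alone raises these ratios when cells are few, so compare them with binomial partitions of each pair's total, reporting zeros apart. Roughly twofold epiblast differences with nearly equal trophectoderm are normal and do not establish poor culture.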